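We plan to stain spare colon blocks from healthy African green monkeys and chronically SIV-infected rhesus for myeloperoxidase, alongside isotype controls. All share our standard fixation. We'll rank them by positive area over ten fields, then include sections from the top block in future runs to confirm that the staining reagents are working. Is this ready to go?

Ranking two species on one scale made me pause, because a score with several sources can single out a group for the wrong reason. Healthy green monkeys have more colonic myeloperoxidase and lipopolysaccharide than healthy rhesus, and can equal infected ones, although their epithelium is intact and their distant nodes hold almost no lipopolysaccharide. Anyone reading your list as an order of barrier damage could call healthy animals diseased.

But that mistake requires an inference from staining to the barrier, and you're making none. You need tissue that contains plenty of the antigen. A green monkey block may well come first, and its myeloperoxidase will reveal a failed reagent just as well as that of a damaged rhesus colon.

So run it as written. Rank all the blocks together, take the strongest with a clean isotype control, and put a section from it in each run.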